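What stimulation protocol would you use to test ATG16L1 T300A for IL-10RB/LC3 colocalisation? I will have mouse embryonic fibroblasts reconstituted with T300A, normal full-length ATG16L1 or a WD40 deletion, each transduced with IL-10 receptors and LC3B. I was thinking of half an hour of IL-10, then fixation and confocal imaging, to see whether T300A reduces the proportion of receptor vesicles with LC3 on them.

Best answer: Pretreat all three lines with bafilomycin A1, and then add your IL-10. The cytokine by itself leaves IL-10RB and LC3 almost entirely apart, so T300A would have little signal to lose. With pretreatment you get substantial overlap in the full-length line and less in the deletion.

The optimum isn't known, but I would start at 75–100 nM for one to two hours and keep the drug there during 30 minutes of 50 ng/ml IL-10. Once your conditions resolve those two controls, see where T300A falls relative to them and describe the result as "overlap under bafilomycin".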